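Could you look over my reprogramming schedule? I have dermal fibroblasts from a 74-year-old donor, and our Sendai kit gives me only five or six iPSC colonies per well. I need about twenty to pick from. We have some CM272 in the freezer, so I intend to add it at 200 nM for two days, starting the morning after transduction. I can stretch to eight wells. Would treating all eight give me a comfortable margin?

Run all eight without CM272, which should give you about forty colonies. Treating them could leave you with none. The drug induces interferon response genes, which probably stop Sendai from replicating the RNA that supplies your reprogramming factors. CM272 cannot reprogram cells itself, so extra treated wells offer little protection. If you want its benefit, switch to episomal plasmids and treat after transfection, or to inducible lentivirus, where yield roughly triples. Evidence for the Sendai failure is limited, so you could check it in a separate small pilot against vehicle.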